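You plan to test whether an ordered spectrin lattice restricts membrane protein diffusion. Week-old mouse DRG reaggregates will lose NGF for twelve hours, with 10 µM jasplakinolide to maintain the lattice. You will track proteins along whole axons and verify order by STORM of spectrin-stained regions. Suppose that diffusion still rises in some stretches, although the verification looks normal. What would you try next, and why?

Model answer: The verification examines only places that retain a label, while the experiment covers everywhere. Such a check can pass because its failures are invisible. Brain immune cells that develop without the actin regulator Arp2/3 illustrate this. Through an unknown process, some lose much of their identifying surface marker, so selecting for it can miss the most disturbed cells.

Here the unseen material would be axon without spectrin. Fast diffusion there could be wrongly taken to show that an intact lattice is no barrier.

At 10 µM, jasplakinolide preserves periodicity in most regions but depletes spectrin from others, for unexplained reasons. Withdrawal alone causes disorder at normal coverage. I would therefore repeat the tracking, including drug and vehicle with NGF, then fix and relocate the same axons by βIII-tubulin. I would use unbundled axons about 3 mm or more from the cell bodies, because proximal regions appear poorly periodic without any treatment. I would map spectrin coverage and periodicity separately, and compare diffusion in ordered, disordered and empty stretches. If gaps explain the result, fast diffusion should coincide with them.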